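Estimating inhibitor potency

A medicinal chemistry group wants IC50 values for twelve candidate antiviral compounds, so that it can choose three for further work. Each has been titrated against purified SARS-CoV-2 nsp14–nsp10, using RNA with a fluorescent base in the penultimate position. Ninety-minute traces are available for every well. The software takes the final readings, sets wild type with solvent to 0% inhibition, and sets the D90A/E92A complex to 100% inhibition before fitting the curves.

Each final reading reflects all the reporter released during the run. Wild type stops brightening when its RNA is exhausted, while slower reactions continue. Conversion is approximately 1 − exp(−3rt/T), where r is the relative rate and T is the time wild type takes to reach 95%. A hypothetical control with 5% activity reaches about half conversion by 5T. Calling that complete inhibition halves the assay window and distorts every IC50.

Whether D90A/E92A has any such activity is disputed. With nsp10 and penultimate 2-aminopurine it may lag and then rise slowly, but the evidence is limited, and FRET or gels can show nothing even with ample enzyme. The reason is unknown, so establish how your preparation behaves before fitting.

1. Run a pilot with about 10 µM duplex RNA, 0.01–0.1 µM nsp14, tenfold excess nsp10 and 2 mM magnesium at 30°C. Excite at 310 nm and read at 380 nm.
2. Define zero activity with RNA lacking enzyme. Every later number depends on this choice. With equimolar intact RNA and free reporter, calculate conversion as (F − F_RNA)/(F_free − F_RNA).
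3. Read well beyond the wild-type plateau. A penultimate reporter requires two excisions, so slower reactions should lag longer. Record each lag and the following linear slope per unit enzyme.
4. Assay separately purified nsp10, wild-type nsp14 and mutant nsp14 alone, then as complexes at matched concentrations. A rise only on mixing supports intrinsic catalysis, though wild-type carryover could also produce it. A comparable rise from one component suggests contaminating RNase.
5. Check the same mutant preparation by FRET or gel. Report activity as detected or not detected, with conditions and detection limit.
6. Calculate percent inhibition from slopes as 100 × [1 − (v_compound − v_blank)/(v_solvent − v_blank)], where the blank contains no enzyme. Fit these values against concentration, and choose compounds from the resulting curves.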